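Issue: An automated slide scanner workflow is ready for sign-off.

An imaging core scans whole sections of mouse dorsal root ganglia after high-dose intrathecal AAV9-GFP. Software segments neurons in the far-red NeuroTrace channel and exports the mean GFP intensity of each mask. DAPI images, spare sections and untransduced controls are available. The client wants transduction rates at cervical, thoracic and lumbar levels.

Software cannot measure a neuron that receives no mask. Intensely GFP-positive neurons can lose NeuroTrace staining, so even perfect segmentation of that channel may undercount positives. It also ignores satellite cell nodules left where neurons died. Steps 2 and 6 matter most.

1. Code the slides. Generate masks without GFP, keeping neurons with visible nuclei.
2. Display the masks over GFP, rescanning if saturation hides nuclei. Add unmasked cells with neuronal size, shape and a nucleus, and flag them as Nissl-negative. Log ambiguous objects separately.
3. Reject clusters of small, crowded nuclei as neurons, but save their locations as possible sites of loss.
4. Set one GFP threshold from untransduced ganglia processed and scanned identically, and use it for all masks.
5. For each mouse and level, export 100 × P/N and 100 × (P + A)/(N + A). N is the original neuron count, P is the number of those above threshold, and A is the number of added positives.
6. Stain adjacent sections with hematoxylin and eosin. Grade them blind as having no lesions, increased mononuclear cells, a nodule replacing one neuron, or nodules replacing several. Where lesions occur, state that rates refer to surviving neurons.
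7. Compare neurons per section, and the shares below and above about 22 µm diameter, with controls. Agreement argues against extensive loss, although quantifying loss takes stereology.
8. Where possible, use another neuronal marker to find cells lacking both signals, bearing in mind that injury may weaken it too.

Expect a modest numerical shift, since missing a tenth of the positives costs only a few percentage points at most. The real missed fraction must be measured, and this correction has not been formally validated. Approve NeuroTrace-only masks if additions are negligible and the histology is healthy, then audit again whenever the dose, lot, transgene or endpoint changes.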